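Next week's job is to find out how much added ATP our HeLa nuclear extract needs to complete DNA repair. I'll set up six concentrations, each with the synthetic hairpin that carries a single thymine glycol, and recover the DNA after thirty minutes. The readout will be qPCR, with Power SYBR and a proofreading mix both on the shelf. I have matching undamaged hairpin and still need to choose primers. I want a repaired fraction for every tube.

The bottom of my curve depends on keeping unrepaired hairpin quiet. My habit would be to end the primer ahead of the oxidized thymine, but Taq reads through it often enough that inactive reactions would appear to contain repaired DNA.

The biggest design choice is therefore the primer's 3′ end. I'll run it across the lesion, with an A opposite, and finish exactly one nucleotide past. In the thymine glycol hairpin, that lowers amplification by up to about 50 times compared with undamaged DNA. Finishing directly opposite is less effective, as is stopping beforehand.

The proofreading mix stays on the shelf. It would turn a gap of almost six cycles into about one. Power SYBR it is, with both primers at 200 nM.

Next comes touchdown. Annealing starts at 64 °C and falls 0.4 °C per cycle for 10 cycles, then holds at 60 °C for 30. That stretches the hairpin's gap to around seven cycles, or about 1% background.

I'll aim for 50 attomoles per well. Below about 1 attomole I'd get false positives, and above about 1 femtomole the signal would arrive during touchdown.

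Recovery will vary, so each sample also needs a reference amplicon from a lesion-free part of the hairpin. Untreated damaged DNA and the undamaged control go on the same plate, which will show me the gap in my own hands.

My spreadsheet needs four columns. The first is ΔCt, the test threshold cycle minus the reference's. The second subtracts the undamaged control's ΔCt to give ΔΔCt. The third is f = 2^(−ΔΔCt), assuming doubling. The last is (f − b)/(1 − b), where b is the untreated DNA's f.

Do I want a locked nucleic acid at the 3′ base? One gives about ten cycles of separation on this substrate but slows amplification, and two almost stop it. An ATP curve doesn't need that sensitivity, so I'm ordering the unmodified overlapping primer.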